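Whatever you measure by "all that vanished" or "all that remained" can be padded by a process you weren't studying. Microbiologists estimate polysaccharide from the Congo red that vanishes from a culture's liquid on spinning. But the antibiotic gentamicin can drag dye down by itself, and the bacteria get the credit.

Spectroscopists estimate amide hydrogen bonding from vanishing free N–H absorbance. Shine light on triarylamine amides, and the resulting radicals remove some absorbance too, probably by clustering with unoxidised neighbours. Again, two processes go into one account.

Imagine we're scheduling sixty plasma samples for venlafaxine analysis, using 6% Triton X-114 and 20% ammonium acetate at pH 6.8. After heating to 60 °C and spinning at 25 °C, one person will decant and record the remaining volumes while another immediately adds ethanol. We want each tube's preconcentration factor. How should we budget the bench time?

Before timing anything, notice that we're measuring all that remained, so anything lingering with our target pads the result. Leftover salt solution would be our precipitated dye, or our radicals. The volumes would be too high, the factors too low, and once ethanol had mixed everything, we couldn't go back and remeasure.

You need to know that at 20–30% ammonium acetate, the surfactant can sit on one aqueous layer and beneath another. Decanting gets only the upper one. So schedule a pilot tube first. If it shows three layers, give every sample an extra step: reach the bottom with a microsyringe and slowly withdraw the lower liquid. Time that on a few tubes, allow for sixty, and put it after decanting and before anyone records a volume or adds ethanol.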